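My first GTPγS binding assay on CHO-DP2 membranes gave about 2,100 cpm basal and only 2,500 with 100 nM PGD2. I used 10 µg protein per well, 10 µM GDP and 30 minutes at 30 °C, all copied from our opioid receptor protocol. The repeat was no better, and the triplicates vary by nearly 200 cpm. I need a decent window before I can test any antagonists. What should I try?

My best bet is too little PGD2, together with opioid conditions that don't suit DP2, so start by titrating GDP with more agonist.

1. Use 10 µM PGD2 to define the maximum. DP2 can lose tenfold or more in agonist potency when cells are broken, so 100 nM may not saturate. This may not hold in every preparation, so check with a full curve. Dilute PGD2 freshly because it degrades in aqueous buffer.
2. Cross 0.1, 1, 3, 10 and 30 µM GDP with 20 and 100 mM NaCl, each with and without agonist. Both reduce basal binding, but too much also suppresses stimulation. Keep MgCl2 at 5 to 10 mM and radioligand near 0.1 nM.
3. With the best combination, compare 5, 10 and 20 µg protein at 30 and 60 minutes, with and without 10 µg/mL saponin to open vesicles.

Include wells with 10 µM unlabeled GTPγS. If they retain much of your basal count, fix the background first. For filtration, use rapid, ice-cold washes and avoid PEI-treated filters. Passing thawed membranes through a fine needle and keeping them mixed should reduce the scatter.

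Aim for about twofold stimulation with replicate CVs near 5%, then test antagonists against an EC80 of PGD2, measured in these membranes, after a 15 to 30 minute preincubation.

Run your opioid membranes alongside as a reagent control. If only they respond well, check DP2 expression and consider a higher-expressing clone or added Gi. Inhibition of forskolin-stimulated cAMP in intact cells is a good fallback.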